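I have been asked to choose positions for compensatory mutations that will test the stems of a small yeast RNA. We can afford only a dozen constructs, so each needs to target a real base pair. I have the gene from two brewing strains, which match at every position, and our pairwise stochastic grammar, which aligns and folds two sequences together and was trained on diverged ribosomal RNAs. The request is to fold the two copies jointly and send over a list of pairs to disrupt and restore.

A quick list would waste constructs on pairs that don't exist. Training on diverged homologs can apparently teach a grammar that conservation means pairing, and these copies are conserved even in their loops. Compared with single-sequence folding, I should expect no more true pairs, while the fraction of predictions that are correct could drop by up to about ten points. That estimate rests on one model, so I can check ours on known structures. With only identical copies available, I'll choose the mutation sites from the single-sequence grammar's fold and keep the joint fold as a control.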